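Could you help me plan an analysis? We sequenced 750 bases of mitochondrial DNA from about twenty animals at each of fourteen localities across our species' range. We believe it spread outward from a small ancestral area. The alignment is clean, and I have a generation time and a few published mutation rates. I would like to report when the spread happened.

Start with the shape of your mismatch distributions, the histograms of pairwise differences. Arlequin's spatial expansion model allows a zero peak and one expansion peak. Faced with two nonzero peaks, it can pass its fit test while its age parameter, τ, follows only the dominant one. Localities sharing a history can then receive very different dates.

Fit each polymorphic locality with at least ten sequences, and overlay observed and expected curves. Next, pool localities not divided by major barriers, since any one can lose a peak by chance. Structure also creates peaks, so confirm that pooled peaks recur within localities.

One consistent, well-fitted peak justifies reporting τ with its bootstrap interval. If two recur, or estimates form two groups, avoid averaging. Simulate single and successive expansions in a spatial coalescent program, and compare your curves with 95% envelopes from 1,000 replicates.

For your fragment, each supported peak's age is mode × generation time/(1,500μ), with μ per base per generation. Keep two-event dates provisional until haplotype maps and nuclear markers help exclude secondary contact.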